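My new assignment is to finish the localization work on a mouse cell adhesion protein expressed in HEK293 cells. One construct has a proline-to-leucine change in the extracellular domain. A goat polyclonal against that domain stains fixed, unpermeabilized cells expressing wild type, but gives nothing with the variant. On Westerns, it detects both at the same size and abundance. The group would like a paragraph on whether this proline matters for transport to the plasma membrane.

What would I see if transport were fine but the domain had changed shape? Possibly exactly this. Even a polyclonal may depend on a handful of epitopes in fixed protein, and a working variant could hide them until SDS unfolds it. I'm extrapolating from scant bacterial evidence, but that is enough reason to check.

My priority is an extracellular FLAG tag, remote from the proline, in both constructs. After verifying unchanged expression, I'll co-stain intact cells with anti-FLAG and the goat antibody. Untagged cells and a tagged, ER-retained version will be my negatives. FLAG signal without goat signal would put the variant on the surface.

I'll back that up by titrating proteinase K on live cells until surface wild type is lost while a digestible internal protein remains. After stopping it, I'll compare treated and untreated lysates using the goat antibody.

I'll claim retention only with no surface FLAG, no release, and a band that is digested only once I permeabilize. If the answers clash, my paragraph will say so.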